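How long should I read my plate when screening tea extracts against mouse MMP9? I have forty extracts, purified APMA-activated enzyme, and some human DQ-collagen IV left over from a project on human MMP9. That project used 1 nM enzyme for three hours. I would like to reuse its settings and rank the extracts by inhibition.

Switch the substrate to DQ-gelatin first. Use 25 µg/ml with 1 nM mouse enzyme, read for 30 minutes, and screen only once uninhibited wells clearly exceed no-enzyme wells.

Your inherited settings suit human MMP9. At that concentration, mouse MMP9 reportedly leaves human DQ-collagen IV at background despite being active, so your extracts would have no signal to reduce. This has been reported only once. You can check by running your enzyme on both substrates, with human MMP9 as a positive control for the collagen.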